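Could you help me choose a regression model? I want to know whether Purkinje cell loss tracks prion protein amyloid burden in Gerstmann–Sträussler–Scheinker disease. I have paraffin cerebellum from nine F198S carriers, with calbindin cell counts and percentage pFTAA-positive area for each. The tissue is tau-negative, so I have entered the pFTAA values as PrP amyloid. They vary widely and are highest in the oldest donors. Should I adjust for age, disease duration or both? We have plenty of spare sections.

Remeasure your predictor before fitting anything, because it may contain almost no PrP amyloid. In F198S cerebellum, pFTAA can fail to label cores that thioflavin S shows clearly. It lights up material around them, where amyloid-β (Aβ) immunostaining also appears. Excluding tau does not make the remaining signal PrP, and your age trend could reflect Aβ. No covariate will recover cores that were never measured.

Here is the order I would work in.

1. Take neighbouring sections for thioflavin S, pFTAA, mid-region PrP immunostaining and Aβ immunostaining. Avoid antibodies to the ends of PrP, which miss cores, and reserve formic acid for the antibody slides. Run known pFTAA-positive tissue alongside.
2. Identify cores from thioflavin S and PrP alone. Then overlay pFTAA and record centre and periphery separately. Dark centres within bright rings would mean that your existing values describe the wrong compartment.
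3. Inspect Aβ in all nine donors, including those without freestanding Aβ plaques. A negative core can still have a positive rim. Double label with pFTAA and Aβ to test any rings.
4. Measure on thioflavin S unless pFTAA proves to reproduce the confirmed cores. Thioflavin S binds Aβ too, so use both immunostains to trim rims from the outlines. Switching to HS-84 is unlikely to help, as it can miss the same cores.
5. Recalculate burden as 100 × confirmed core area / sampled tissue area. Keep total PrP-immunopositive area as another variable, since it includes nonamyloid deposits.
6. Plot Purkinje cell density against the new burden, with one point per donor. Fit a simple slope with its confidence interval. With nine donors, add age and duration only one at a time, as exploratory checks.

The rim's identity is probable rather than proven, and the observations behind this warning are few. Your overlays will show how far it applies to your series.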